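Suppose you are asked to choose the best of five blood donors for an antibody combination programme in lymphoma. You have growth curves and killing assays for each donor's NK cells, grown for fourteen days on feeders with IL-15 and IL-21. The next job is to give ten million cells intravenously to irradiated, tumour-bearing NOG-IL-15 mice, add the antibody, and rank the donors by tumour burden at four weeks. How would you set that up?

Your ranking depends on which mice reach week four, so start with the last days of culture. Most of us would feed cytokines until harvest, because NK cells need them. But those cells arrive activated and release interferon-gamma, and the mice can lose weight within 24–48 hours. Whether interferon-gamma is the cause is unproven. The loss usually passes, but with some donors it is drastic, and you end up ranking groups from which animals have been selectively removed. Depleting T cells is no safeguard, since that addresses later graft-versus-host disease.

So here is the step to remember. On day 12, wash the cells and reseed them with no cytokines at all, not even IL-15. Treat all five donors alike, and grow extra beforehand in case numbers fall. Use first-cycle cultures, which engraft better than thawed, re-expanded ones. Rested cells can still engraft in these IL-15-expressing hosts and still kill antibody-coated tumour cells.

Next, go lightly on radiation, which worsens the weight loss. Give 0.9 Gy on culture day 10, four days before transfer, and confirm that dose on your irradiator. The 1.5 Gy that suits NSG-IL-15 mice is too harsh for this strain.

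On day 14, recount viable cells and stain them beside an unrested aliquot. You want CD69 down, with CD16, NKp46, NKG2D and CD38 retained. Weigh the mice before irradiation, at injection and then daily. Count human CD45-positive, CD56-positive cells in blood weekly, expecting a peak in the first week or two and large differences between donors.

The evidence here is thin, and results vary between laboratories, so first pilot every donor beside irradiation-only controls. Look for steady weight and no detectable human interferon-gamma in plasma. If the cells still cause weight loss, extend everyone's rest towards four days, provided viability holds. Then you can run your ranking.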